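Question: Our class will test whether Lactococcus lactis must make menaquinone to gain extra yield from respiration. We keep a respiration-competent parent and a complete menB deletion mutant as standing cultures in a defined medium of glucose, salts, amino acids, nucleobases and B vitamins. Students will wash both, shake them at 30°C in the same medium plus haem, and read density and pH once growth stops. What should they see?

Best answer: Most people would first object that this species cannot make the haem it needs to respire, but you are adding that.

A subtler issue is that the test follows directly on another culture, and cells keep some of what their previous home provided. A synthesis mutant raised in rich broth can probably retain enough quinone, even after washing, to pass for wild type for hours.

However, it must have acquired the quinone somewhere. Yours cannot make any, and your maintenance medium contains none. The cells have been living by fermentation, so they have no reserve to bring.

Expect the parent to finish denser and less acidic, while the mutant goes on fermenting. Use your usual cultures, start them at equal density, shake them side by side, and compare the final readings.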